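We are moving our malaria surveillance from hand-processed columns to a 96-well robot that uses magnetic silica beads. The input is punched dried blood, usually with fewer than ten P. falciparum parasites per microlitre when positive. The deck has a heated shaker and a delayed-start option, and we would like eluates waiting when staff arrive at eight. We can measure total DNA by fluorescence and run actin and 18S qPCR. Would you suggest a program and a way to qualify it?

The natural first attempt is to heat the plate all night, purify at dawn and qualify the run by total DNA or actin. Both measurements reflect human DNA, and both could approve a program that loses your target. Prolonged exposure to guanidine thiocyanate at 65 °C can push sparse Plasmodium DNA below detection even as host yield climbs. Changing to beads gives you no reason to expect protection, since the lysis is the same.

1. Fill the reservoir with 3 M guanidine thiocyanate containing 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Provide fume extraction and keep bleach away from the waste.
2. Load dry punches, reserving wells on every plate for blank paper and blood spotted at roughly 2,000 parasites/mL.
3. Put the delay before buffer addition, so that the punches spend the night dry. If the robot cannot dispense from a closed reservoir, start in the morning instead.
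4. Program one hour of shaking at 65 °C, or two for products around 2 kb. Seal the wells, because too little isopropanol sharply reduces parasite recovery with little effect on actin.
5. Have the robot bind, wash and elute with no intervening hold.
6. Qualify it against a manual one-hour extraction, using three or more matched low-density spots per condition and duplicate PCRs. Keep input and elution volumes equal. For an efficient 18S assay, the robot's relative yield is approximately 2^(manual Ct − robot Ct). Also test any longer amplicon you intend to use.
7. Withhold a plate's negatives whenever its weak positive fails, whatever the human signal shows.

The loss is known only from one laboratory's work on cultured parasites, and nobody has pinned down when it starts. Step 6, repeated with field cards, is your check that the automated version works.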